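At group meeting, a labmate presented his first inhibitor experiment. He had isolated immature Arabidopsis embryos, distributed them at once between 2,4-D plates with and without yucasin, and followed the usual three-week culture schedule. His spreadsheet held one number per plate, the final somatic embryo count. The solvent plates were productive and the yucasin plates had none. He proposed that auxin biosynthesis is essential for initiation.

The first thing to ask is whether the treated explants ever grew. Yucasin can be lethal to embryos that have only just been excised, and his spreadsheet would look the same whether they had died or had lived without forming embryos. The productive controls show only that the medium and dissection were sound. Any photographs should be checked for bleached, arrested tissue. Unless survival can be established, he should label the outcome inconclusive.

The repeat needs a one-day preculture. All explants start on inhibitor-free induction medium, and both groups are moved the following day, one to yucasin and one to matched DMSO. New embryo identity is not detectable until roughly five days later, so treatment still starts early. He should try 50, 100 and 150 µM, add columns for survival and growth, and base his claim on a dose the tissue tolerates. The apparent total block may turn out to be a partial reduction.

The lethal effect is thinly documented and its mechanism is unknown. Running his original schedule alongside would show whether it explains his empty plates.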